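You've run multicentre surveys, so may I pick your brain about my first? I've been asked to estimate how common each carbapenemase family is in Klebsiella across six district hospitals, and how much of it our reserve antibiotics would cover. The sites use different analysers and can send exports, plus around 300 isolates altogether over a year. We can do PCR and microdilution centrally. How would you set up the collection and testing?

I'd collect consecutive suspect isolates, one per patient, test them all centrally, and use the exports for denominators.

Give every site the same entry rule: any clinical Klebsiella with a meropenem MIC above 0.125 mg/L or a 10 µg disk zone below 28 mm, the EUCAST screening cut-offs. Many analyser cards don't read that low, so check first and supply disks where needed. Keep rectal screens separate, because screening policies differ.

Use last year's exports to predict numbers. If you expect more than 300, take every second or third eligible isolate at the busy sites all year and weight accordingly. Request exports for all Klebsiella, with a coded patient identifier, date, specimen and raw MICs.

Have sites freeze isolates promptly in glycerol and ship monthly. Confirm the species, then run PCR for KPC, NDM, OXA-48-like, VIM and IMP from the same subculture as the microdilution, since plasmids can be lost. Include meropenem, ceftazidime-avibactam, meropenem-vaborbactam, aztreonam-avibactam, colistin and cefiderocol, which needs iron-depleted broth. Check PCR negatives by mCIM and refer positives for sequencing.

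Avibactam doesn't inhibit NDM, VIM or IMP, yet a variable share of carriers test susceptible to ceftazidime-avibactam, even by microdilution. List these separately rather than counting them as covered by it. Check enzyme activity by mCIM with and without EDTA, and sequence any unconfirmed ones, since the gene may be broken or a second carbapenemase may mask the EDTA effect.

Report family prevalence and measured susceptibility with confidence intervals, listing dual producers separately. With 300 isolates, expect about six percentage points either way, wider with clustering, and show results by site so that outbreaks stand out. A one-month pilot, reconciling shipments against exports, will reveal who is missing isolates.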